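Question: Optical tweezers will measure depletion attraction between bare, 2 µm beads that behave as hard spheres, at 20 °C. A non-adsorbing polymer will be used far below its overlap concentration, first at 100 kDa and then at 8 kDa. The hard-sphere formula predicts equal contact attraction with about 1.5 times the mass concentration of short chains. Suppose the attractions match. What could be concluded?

Model answer: A rule is being extended across classes, which misleads when it builds in a property that the new class lacks. Sequencing yields from a culture-adapted virus, for example, overpredict those from field isolates, possibly through higher titre. Likewise, beads grafted with polyethylene glycol can need 40–50 times the mass concentration of short free chains, compared with long ones, to flocculate, perhaps because small coils penetrate the soft coat.

These beads, however, are hard spheres, and both polymers are dilute and non-adsorbing. Those are the formula's own assumptions, so it applies as written. Calculate 2πRnδ², in units of kT, from bead radius R, chain number density n and coil radius δ. Agreement within measurement error supports ordinary depletion, with the greater number of short chains offsetting their smaller size.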